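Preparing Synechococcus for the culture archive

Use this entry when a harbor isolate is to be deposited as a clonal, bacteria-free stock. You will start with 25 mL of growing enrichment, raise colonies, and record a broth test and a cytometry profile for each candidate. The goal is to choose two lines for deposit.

1. Grow colonies from dilute, dried spots on a filter over helper bacteria. This purifies several Synechococcus strains, whereas pour-plate picks often remain mixed.
2. Beforehand, passage exponentially growing cells until heterotrophs are below 50%, preferably 10%, so fewer reach each spot.
3. Mix seawater, Pro99 nutrients, 0.3% low-melting-point agarose, 1 mM fresh sulfite and 6 mM bicarbonate. Cool to 35°C to spare the helpers, add Henriciella to 100,000 cells/mL, and pour.
4. Cover the set gel with a 47 mm, 0.2 µm polyethersulfone filter to separate helpers from picks. Immediately place twelve 10 µL spots at 125 cyanobacteria/mL, making single founders likely. Run denser spots and a pour plate to help interpret failures.
5. Dry fully under laminar flow for 30–60 minutes, which may restrict swimming contaminants. Incubate sealed and upright for four to six weeks.
6. Since some colonies may be dirty, pick many, each into 200 µL Pro99. Test 20 µL in 180 µL marine broth for three days. Confirm by SYBR Green cytometry after growth and scale-up.
7. Archive clean lines and replate the rest.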